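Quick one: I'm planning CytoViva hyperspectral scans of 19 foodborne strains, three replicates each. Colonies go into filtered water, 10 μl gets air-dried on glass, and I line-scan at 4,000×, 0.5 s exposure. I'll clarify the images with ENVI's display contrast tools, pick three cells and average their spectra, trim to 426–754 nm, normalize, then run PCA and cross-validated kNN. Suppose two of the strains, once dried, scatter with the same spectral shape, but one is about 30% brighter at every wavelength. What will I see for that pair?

Each pixel in a CytoViva scan records scattered light against wavelength, so its spectrum has both an overall height and a shape. Normalizing each spectrum to its own maximum, area or vector length divides out the height. That is useful because brightness varies with focus, lamp output and how a cell has dried, but it means that only shape reaches the PCA.

The contrast step would matter if it rewrote the pixel values, since a nonlinear stretch could turn a brightness difference into an apparent shape difference. However, ENVI's display tools only change how those values are drawn on screen. The spectra you extract still come from the underlying data cube, so you can adjust the contrast freely while picking cells.

Your two strains will therefore look the same. One spectrum is 1.3 times the other, averaging three cells and trimming to 426–754 nm both preserve that factor, and normalization cancels it. You will see the 30% gap in the raw spectra, but the normalized curves will lie on top of each other apart from noise. In the PCA plot, the six replicates will form one mixed cluster, which may still sit well apart from the other 17 strains.

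The kNN classifier will swap the two labels, doing no better than roughly a coin toss within that pair. With only three replicates each, the actual score will be jumpy, and leave-one-out validation can put it below 50%, because the held-out sample has two neighbours from its own strain and three from the other. In the confusion matrix, expect their errors to fall mainly on each other.

If you want to separate them, keep the total intensity before normalization as an extra feature. It will help provided that the 30% gap exceeds the variation between slides under fixed illumination.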